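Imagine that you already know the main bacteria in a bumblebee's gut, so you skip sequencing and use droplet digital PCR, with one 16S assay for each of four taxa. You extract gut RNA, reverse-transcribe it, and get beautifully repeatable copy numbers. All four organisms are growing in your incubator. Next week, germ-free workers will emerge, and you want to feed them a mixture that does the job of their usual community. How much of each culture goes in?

You may want to copy those ratios, but ask what the droplets counted. Suppose two taxa have equal cell numbers and one carries nine times as much rRNA per cell. Your instrument reports ninety to ten, very precisely, and you pipette ninety to ten when the gut held half and half. That is how RNA can magnify a leader or crown a different one. And ratios matter: strains that support an insect in one balance can, in another, give lower survival than no bacteria.

So run the assays again on DNA from replicate gut pools. Convert each pool to proportions of the four-taxon total and average them. Suspend your cultures at matching viable densities in nutrient-free buffer, then use those averages as volume fractions.

DNA still counts dead cells and multiple gene copies. Labs have had mixed results, too, so find out whether this works in your bees. Compare survival and weight with germ-free and naturally colonized workers in replicate cages, and culture the survivors' guts. If the mixture disappoints, cut back its dominant member first.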